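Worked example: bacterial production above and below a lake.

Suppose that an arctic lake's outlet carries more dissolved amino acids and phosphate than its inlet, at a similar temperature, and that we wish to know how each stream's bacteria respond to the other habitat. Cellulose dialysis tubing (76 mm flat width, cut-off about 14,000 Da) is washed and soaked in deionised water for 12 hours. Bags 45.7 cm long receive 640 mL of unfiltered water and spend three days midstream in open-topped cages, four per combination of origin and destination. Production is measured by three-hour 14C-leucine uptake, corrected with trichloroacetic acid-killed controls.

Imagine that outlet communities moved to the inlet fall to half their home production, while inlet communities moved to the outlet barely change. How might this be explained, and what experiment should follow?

The tubing retains cells but also delays solute exchange, which could hide a response. Each bag holds roughly 1.2 mL per square centimetre of membrane, and amino acids and phosphate are far below the cut-off. With the current jostling the bags, exchange should take roughly hours to a day. Masking would require a lag of several days, and the outlet community's decline also suggests that exchange occurred.

Cellulose tubing can supply carbon, through its glycerol preservative or its own decay. Washing and soaking remove most glycerol, the remainder diffuses away, and three cold days allow little cellulose breakdown. Outlet amino acids could also dilute the labelled leucine, but this should be minor at the usual saturating addition.

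The likeliest explanation is therefore a difference between communities. Outlet bacteria depend on readily used, lake-derived resources and slow down without them, whereas inlet bacteria, accustomed to terrestrial organic matter, cannot exploit the richer water within three days or are limited by something else. The next experiment should give both communities, in filtered inlet water, amino acids, phosphate, both or neither at outlet concentrations, with filtered outlet water as a reference. Following production and composition for a week or two would show which addition restores outlet production, and whether inlet communities respond only after their membership changes.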